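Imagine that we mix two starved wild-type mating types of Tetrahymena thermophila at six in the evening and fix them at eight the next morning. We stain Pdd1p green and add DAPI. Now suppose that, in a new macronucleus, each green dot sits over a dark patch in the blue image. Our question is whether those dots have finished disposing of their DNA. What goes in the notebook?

Write "weak DAPI staining," and leave DNA loss out of it. Fourteen hours into mating, these bodies still have DNA inside, even though DAPI shows it badly. Apply an antibody against DNA and the same dots shine. Hybridize a probe for Tlr1, one of the elements due for elimination, and you find it within them too.

That glow is not an established measure of how much DNA they hold. So we stain with the antibody, use Tlr1 as supporting evidence, and record how the dots compare with the nucleus around them.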